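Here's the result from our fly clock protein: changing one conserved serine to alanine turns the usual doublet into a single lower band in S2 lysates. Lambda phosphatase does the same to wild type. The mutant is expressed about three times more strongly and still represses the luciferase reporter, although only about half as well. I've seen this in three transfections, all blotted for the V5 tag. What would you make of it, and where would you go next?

The upper band is a phosphorylated form, and your serine is needed to make it. It is probably a phosphosite itself, although it could also prime neighbouring sites or help a kinase dock. More protein with less repression suggests that phosphorylation promotes both repressor activity and turnover, a familiar pairing in clock proteins.

I'd first titrate both plasmids over about a tenfold range, keeping total DNA constant, and measure V5 and normalised luciferase from the same wells. Comparing repression at equal protein levels may reveal a much bigger defect. Include a serine-to-aspartate mutant, bearing in mind that failure to rescue means little because aspartate often mimics phosphate poorly.

Next, test stability with a cycloheximide chase, sampling at 0, 2, 4, 6 and 8 hours from similar starting levels. Slower mutant decay would explain its abundance. If decay is the same, check mRNA and try fresh plasmid preps. Stain for V5 too, since poor nuclear entry could explain both effects.

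Then confirm the site by mass spectrometry of immunoprecipitated wild type, and use the doublet to screen kinases by RNAi, starting with Doubletime, CK2, Shaggy and Nemo. If the defect holds up, the decisive experiment is rescuing null flies with each version at the same landing site and measuring period in constant darkness.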